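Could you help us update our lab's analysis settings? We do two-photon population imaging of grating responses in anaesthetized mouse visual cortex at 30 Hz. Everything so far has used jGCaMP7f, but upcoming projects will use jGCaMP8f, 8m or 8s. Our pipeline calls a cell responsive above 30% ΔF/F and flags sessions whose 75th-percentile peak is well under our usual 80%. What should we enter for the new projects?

Give each indicator its own expected amplitude. Multiply your 80% by about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s, giving roughly 30%, 70% and 150%. A shared setting would flag good jGCaMP8f sessions and pass poor jGCaMP8s ones.

All three outperform jGCaMP7f on single spikes, but that does not predict grating peaks. At 30 Hz you miss the tops of rapidly decaying transients, which probably also build up less during sustained firing.

These factors assume layer 2/3, light anaesthesia, three weeks of synapsin-driven AAV expression and five trials of 2 s gratings. Subtract 0.7 times the neuropil, use the 0.7 s before the stimulus as baseline and take each cell's preferred-stimulus peak. Remeasure the factors if your conditions differ.

Replace the 30% floor, which would discard many real jGCaMP8f responses, with one-way ANOVA at P < 0.01 for an evoked increase. Finally, because the factors come from limited data, base your flagging limits on per-animal scores from healthy controls expressing each indicator.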